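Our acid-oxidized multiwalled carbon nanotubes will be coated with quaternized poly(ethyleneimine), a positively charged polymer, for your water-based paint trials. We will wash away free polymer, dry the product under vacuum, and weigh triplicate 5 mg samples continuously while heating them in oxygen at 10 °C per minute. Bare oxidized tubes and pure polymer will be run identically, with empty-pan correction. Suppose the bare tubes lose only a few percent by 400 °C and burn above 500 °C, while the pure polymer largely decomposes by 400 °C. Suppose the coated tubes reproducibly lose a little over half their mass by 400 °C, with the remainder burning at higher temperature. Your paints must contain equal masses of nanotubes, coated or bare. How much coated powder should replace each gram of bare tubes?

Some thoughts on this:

Reading the early loss as polymer would make the powder a little under half nanotubes, implying about 2.2 g per gram of bare tubes. But can washed tubes hold more than their own mass of this coating? Multiwalled tubes typically offer 100 to 300 square metres per gram. A highly charged polymer repels further chains once it covers the surface, usually stopping around a milligram per square metre or less. That gives roughly 0.1 to 0.3 g per gram of tubes, several times less than the apparent loading.

So what else could be disappearing? The oxygen removes polymer, but it also burns carbon, and the coating is a fuel in direct contact with that carbon. Its oxidation can heat the sample locally above the recorded temperature, while reactive decomposition products or residual salts may promote attack on the already defective walls. Coated tubes could therefore start burning below 400 °C. Running each ingredient separately cannot reveal that interaction, and triplicates would simply reproduce it.

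Could water explain the excess instead? Quaternary ammonium groups attract moisture, but after vacuum drying I would expect a modest loss, visible below about 150 °C. The tubes' own oxygen groups account for only a few percent. Polymer char would survive past 400 °C and make the coating look smaller, which is the wrong direction.

Does the distinction matter for the paint? If the powder is really 80% nanotubes, 2.2 g would deliver nearly 1.8 g of them, spoiling the comparison.

I would not set the dose from these curves. There is a strong risk that they overstate the polymer, and my rough expectation is 1.1 to 1.4 g of coated powder per gram, though that range is too uncertain for formulation. Measure nitrogen by elemental analysis in the dried bare tubes, pure polymer and coated powder. The polymer fraction is the coated-minus-bare nitrogen content divided by the polymer-minus-bare content, and the replacement mass is one gram divided by the remaining nanotube fraction.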